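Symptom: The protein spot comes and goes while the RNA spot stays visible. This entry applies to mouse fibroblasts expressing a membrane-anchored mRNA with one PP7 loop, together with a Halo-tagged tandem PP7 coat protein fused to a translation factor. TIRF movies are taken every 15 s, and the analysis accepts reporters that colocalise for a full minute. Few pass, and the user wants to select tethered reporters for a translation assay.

Likely cause: The protein is exchanging normally. Despite nanomolar affinity in vitro, tandem PP7 coat protein can leave a loop within about 3 to 4 s in cells, and other molecules then take its place. Requiring a continuous minute rejects working reporters. Bridging the gaps merely splices different molecules together.

Fix: Label with about 100 nM far-red Halo ligand. Expose protein for 500 ms and RNA for 300 ms, every 2 s for 5 min. Accept any mRNA that colocalises for at least 8 s once, and report fractions for cells with more than 15 mRNAs. Expect roughly half with one loop and almost none without loops. Accepted reporters still carry the factor only intermittently.

Confirm: The timescale comes from one construct in U2OS cells, so measure yours. Use about 1 nM ligand, 100 ms exposures and frames about 0.3 s apart. Fit on-times with minimal bridging and no 8 s filter, allowing for missed and truncated visits. If dwell barely changes with laser power and falls with a tenfold weaker loop, the disappearances are dissociation.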